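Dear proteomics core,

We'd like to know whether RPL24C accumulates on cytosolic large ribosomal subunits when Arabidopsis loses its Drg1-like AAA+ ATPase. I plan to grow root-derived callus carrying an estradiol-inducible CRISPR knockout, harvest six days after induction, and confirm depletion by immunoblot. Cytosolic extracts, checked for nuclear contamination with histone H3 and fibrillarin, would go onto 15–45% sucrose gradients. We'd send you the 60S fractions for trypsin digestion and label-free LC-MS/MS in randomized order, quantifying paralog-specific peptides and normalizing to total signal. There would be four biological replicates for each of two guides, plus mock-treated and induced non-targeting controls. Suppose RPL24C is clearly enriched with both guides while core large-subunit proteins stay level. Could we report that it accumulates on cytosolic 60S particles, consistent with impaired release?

If this enrichment were to mislead us, the most obvious route would be nuclear precursors leaking into the extract. RPL24C is the Rlp24-like assembly factor, so we expect it on nuclear pre-60S particles, which would sediment alongside cytosolic subunits. Histone H3 alone would be weak reassurance, because chromatin pellets readily, but fibrillarin adds a check on nucleolar leakage. Some nucleoplasmic particles could escape without either marker. To explain our result, though, they would have to contribute substantially more with both guides than in either control while both markers stayed clean. That is possible, but unlikely.

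Could we be measuring the wrong protein or particle? Paralog-specific peptides separate RPL24C from its mature ribosomal relatives. Organellar ribosomes and other large complexes may enter these fractions and affect total signal, but a normalization shift would move the core large-subunit proteins too, and they stay level. Estradiol effects are covered by the induced non-targeting line, and two guides make an off-target explanation improbable. Mosaic editing would tend to dilute the effect, while the immunoblot confirms that six days gave depletion.

The subtler issue is what we are dividing by. We sample free 60S particles, so enrichment means a larger share of them carries RPL24C. That share could rise partly because mature subunits become scarce or are drawn into polysomes. This would matter if we claimed more copies per cell or a measured release rate. Our statement concerns the particles themselves, however, and a pool shifted toward RPL24C-bearing precursors is what stalled maturation predicts. The phrase “consistent with” also stops short of claiming that the ATPase removes the protein directly.

None of these risks looks strong enough to change the design, so I would go ahead as planned. Given clear enrichment with both guides, level core proteins and clean nuclear markers, I'm fairly confident we can report that RPL24C accumulates on cytosolic 60S particles, consistent with impaired release, with little risk of misleading anyone.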